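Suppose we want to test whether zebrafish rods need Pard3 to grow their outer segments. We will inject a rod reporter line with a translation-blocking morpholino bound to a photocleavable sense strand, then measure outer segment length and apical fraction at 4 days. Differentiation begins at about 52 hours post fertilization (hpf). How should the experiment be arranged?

The usual choice is to uncage just before differentiation, but that treats releasing a morpholino as equivalent to removing a protein. Light frees the morpholino, the morpholino blocks translation, and existing Pard3 remains until it is degraded. Normal lengths can therefore reflect either dispensable protein or persistent protein, so a negative result needs a Pard3 stain.

This reasoning supplies no timetable, which must come from experience. Release at 30 hpf shrinks the apical fraction by more than half and sacrifices about half the rods. Release from about 42 hpf does little, on anecdotal evidence. It follows that we should irradiate near 30 hpf, allowing at least 20 minutes, and compare with injected, unirradiated siblings.

Why does late release fall short? Nobody knows yet. Cage breakdown, binding and protein turnover might take too long, pigment might block UV, or early knockdown might act on progenitors.

We will therefore uncage at 30 hpf and measure surviving rods in well-layered retinas, without claiming that Pard3 acts only during outer segment growth.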